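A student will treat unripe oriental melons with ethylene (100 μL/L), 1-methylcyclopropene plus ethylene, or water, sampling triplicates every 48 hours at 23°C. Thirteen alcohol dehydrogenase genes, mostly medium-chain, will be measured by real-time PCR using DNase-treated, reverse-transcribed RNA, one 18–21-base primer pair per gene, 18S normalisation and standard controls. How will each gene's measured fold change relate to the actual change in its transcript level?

Let's start with what relative real-time PCR takes for granted. It was worked out largely on clean RNA from animal cells and tissues, with distinguishable targets and a steady reference. So we need to ask whether ripening melon gives us those same properties.

First, can we tell thirteen related genes apart? If a primer pair also amplified an abundant relative, we could assign that relative's ethylene response to the wrong gene. But both primers would have to bind the relative well, including at their 3′ ends. Melon is diploid, and belonging to the medium-chain family reflects a shared protein fold, which allows plenty of nucleotide divergence. A few well-placed mismatches in each primer usually cut amplification by orders of magnitude. We would need near-identical duplicates or an enormous abundance difference to be misled, and nothing here points to either. Ordinary primer design and melt curves should be adequate.

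Next, does the fruit give us clean RNA and a steady reference? Sugars and pectins change during ripening and can inhibit the enzymes, but routine purification removes most of them, and inhibition shared by target and 18S largely cancels. The fruit also remains living, ribosome-rich tissue over this kind of storage. With random-primed cDNA, suitably diluted for 18S, we might see reference drift of roughly half a cycle, or about 1.4-fold. That could blur a small response, but it would not create or hide a severalfold one.

So we should expect each measured fold change to track that gene's actual transcript change, relative to 18S, in both direction and approximate size. Ethylene induction and its suppression by 1-methylcyclopropene, where they occur, should be reported faithfully for each gene, with the usual loss of precision for changes below roughly twofold or transcripts near the detection limit.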